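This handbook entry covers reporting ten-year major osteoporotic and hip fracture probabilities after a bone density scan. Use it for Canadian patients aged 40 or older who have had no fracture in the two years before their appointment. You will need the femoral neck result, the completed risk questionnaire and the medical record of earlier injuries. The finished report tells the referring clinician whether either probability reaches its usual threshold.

A report copied straight from FRAX understates risk after multiple or clinical vertebral fractures, because the calculator asks only whether a fracture ever happened.

1. List separate, clinically diagnosed low-trauma fractures and mark vertebral ones, since number and site decide the correction. Disregard skull, neck, hands, ankles and feet.
2. Run Canadian FRAX with femoral neck density, selecting prior fracture if any qualify. The factors are not established for other national models or without density.
3. For two or more fractures, report major risk × 1.3 and hip risk × 1.7. This is the largest correction, and it requires no hip or spine involvement.
4. For a solitary clinical vertebral fracture, report major risk × 1.3 only, because the hip estimate is already adequate.
5. Keep all other results, since FRAX adequately covers other single fractures, including hip.
6. Compare with 20% and 3% last, because categories can change. A hip risk of 2.1% becomes 3.6% after multiple fractures.
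7. File both versions for checking against follow-up. The factors have internal validation only, and the hip factor is imprecise.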